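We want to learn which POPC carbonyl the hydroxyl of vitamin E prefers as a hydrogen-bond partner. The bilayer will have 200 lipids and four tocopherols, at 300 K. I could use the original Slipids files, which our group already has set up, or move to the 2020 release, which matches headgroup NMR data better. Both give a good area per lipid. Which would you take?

Notice that the newer release earns its advantage in one part of the lipid, while your question concerns the part next door. Bonded segments don't move independently, so tuning one can spoil the geometry of another. A whole-membrane number can stay right throughout, because many local arrangements pack into the same space.

In your system the tuned segment includes glycerol, and the two carbonyls attached to it are the competitors for your hydroxyl. If a model levels their depths, it removes one reason for a solute to meet one more often than the other. You could report that vitamin E has little preference when the parameters had erased it. That consequence for a solute is untested, though the leveling itself does occur.

I would take the original. In POPC the 2020 release makes the ester depths overlap, splits the hydrogens at sn-1 C2 and C3, and has about four times the sn-1 order error, probably as a side effect of the backbone refit.

The evidence is slim, so first run both without tocopherol, under identical settings. Score each chain against NMR separately, flag any C2 or C3 hydrogen pair differing by over 0.02, and confirm that the sn-1 ester is deeper beyond its block-averaged uncertainty, as structural reasoning expects. Report that the original describes glycerol less well and that neither gets the top of sn-2 quite right. Since your claim will name a particular chain, repeat the key tocopherol runs with both versions.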